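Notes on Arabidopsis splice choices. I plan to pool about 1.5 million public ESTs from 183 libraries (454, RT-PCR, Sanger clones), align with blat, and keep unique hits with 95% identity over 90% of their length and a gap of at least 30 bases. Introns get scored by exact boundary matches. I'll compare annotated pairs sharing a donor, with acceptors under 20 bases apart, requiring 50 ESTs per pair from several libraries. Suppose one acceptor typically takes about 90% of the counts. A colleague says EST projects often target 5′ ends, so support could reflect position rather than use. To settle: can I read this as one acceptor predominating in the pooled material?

End bias can change coverage severalfold or more along a transcript, so it matters when comparing distant introns. Here, however, both forms share a donor and differ by under 20 bases, against reads of roughly 100 to 700 bases. Almost any read positioned to reveal one junction could reveal the other. Only reads ending near the junction are affected unequally, perhaps a few percent to a fifth, whereas turning equal use into 90:10 requires a ninefold bias.

Blat can also misplace boundaries near read ends or sequencing errors, especially at acceptors three bases apart. Exact matching discards most such mistakes, and a residual misassignment of a few percent could distort a rare minor form but could not create this majority.

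Depth is more limiting. Spread over roughly 27,000 genes, the ESTs average about 55 per gene, and only some cross a given intron, so the threshold selects well-expressed genes. At that threshold, a 45:5 split still implies a major share of roughly 80 to 96%.

Yes, one acceptor predominates in the pooled material for the qualifying pairs. Position affects which pairs reach 50 ESTs but largely cancels within each pair. The result describes pooled transcript abundance, and individual tissues may differ.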